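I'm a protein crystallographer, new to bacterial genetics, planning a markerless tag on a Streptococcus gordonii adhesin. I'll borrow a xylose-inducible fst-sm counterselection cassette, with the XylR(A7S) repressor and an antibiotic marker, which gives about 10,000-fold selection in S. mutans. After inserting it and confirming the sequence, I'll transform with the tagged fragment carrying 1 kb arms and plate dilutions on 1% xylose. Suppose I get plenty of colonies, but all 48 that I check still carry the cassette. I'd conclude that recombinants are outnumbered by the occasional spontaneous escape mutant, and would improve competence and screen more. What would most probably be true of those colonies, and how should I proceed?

Let me try the numbers first. If the 10,000-fold selection carried over, escapers would be about one cell in ten thousand. Finding no recombinants among 48 would then put transformation at roughly a few per million or less. That is possible, but poor for a naturally competent species given 1 kb arms, especially if inserting the cassette was easy.

A colony retaining the cassette need not be a mutant, though. An ordinary parental cell that xylose failed to kill would give the same PCR result, and would hide perfectly respectable numbers of recombinants. At one recombinant per thousand cells, 48 unselected colonies would usually contain none.

So which assumption is weakest? Sequence confirmation makes a cassette broken from the outset unlikely. A harmful tag could remove recombinants, but would not itself explain abundant survivors. The selection strength, however, was measured in another species. Killing requires xylose to enter, relieve this particular repressor and produce enough toxin for this host. Sequencing establishes none of that, and uptake can depend on both the species and the other sugars in the medium. I would suspect inadequate induction at 1% before toxin insensitivity, although I cannot separate them from here.

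Most probably, then, those colonies carry an intact, unmutated cassette and were never effectively selected. I am fairly confident of that, and would hold off on improving competence or screening more. Plate dilutions of the cassette strain, without added DNA, on no xylose, 1% and higher concentrations such as 2% and 4%, in medium with minimal glucose. Include the wild type to recognise inhibition by the sugar itself. Survival near one in ten thousand at 1% would vindicate your explanation. Much higher survival would confirm weak selection, in which case repeat the transformation under a condition that kills by several orders of magnitude, or change the counterselection system if none does.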